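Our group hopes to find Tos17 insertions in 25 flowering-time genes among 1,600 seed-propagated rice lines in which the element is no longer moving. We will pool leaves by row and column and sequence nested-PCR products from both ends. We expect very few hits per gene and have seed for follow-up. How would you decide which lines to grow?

A hasty screen demanding both junctions and typical abundance could wrongly report genes as unhit. Maize Mutator counts vary several-hundredfold, seemingly through amplification differences, and about a quarter of sites are one-ended, though insertions detected in both pools usually agree within twofold.

Measure your own end bias, since rice needn't follow maize. Using opposite leaves, provisionally call either end in exactly one row and one column. Test about 20 one-ended or weak calls alongside 20 strong ones by locus-specific PCR, with several siblings each. If they confirm comparably, grow every hit. Otherwise, confirm weak hits before planting.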